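A smooth calibration curve seems to vouch for a voltage-sensitive dye, but it may mislead. If the voltages were calculated with exaggerated sodium and chloride permeabilities, their range is compressed, and the dye appears more sensitive than it is.

Similarly, an evolutionary tree dated from a wrongly fixed root acquires branch durations that conflict with their mutation counts. In each case, a mistake in something held constant surfaces in something estimated.

**Worked case.**

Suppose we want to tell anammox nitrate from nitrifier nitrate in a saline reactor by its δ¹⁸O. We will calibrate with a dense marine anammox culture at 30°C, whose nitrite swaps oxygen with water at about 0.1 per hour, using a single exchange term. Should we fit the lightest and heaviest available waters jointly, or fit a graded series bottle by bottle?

The exchange term is taken on trust, as the permeabilities and root were, so the isotope effects may inherit its faults. Labelling probably enlarges those faults, and a distorted signature would assign nitrate to the wrong organisms. The analogy doesn't give the direction, but limited evidence suggests that heavier water lowers E, the combined effect on new nitrate.

Take the graded series, because rapid exchange can make even this well-constrained term depend on the label, and joint fitting conceals that. Prepare triplicates of unlabelled, +25, +55 and +110‰ water. Plot all estimates against water δ¹⁸O before pooling any. If they drift, favour near-natural values and repeat the source calculation across the whole range.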